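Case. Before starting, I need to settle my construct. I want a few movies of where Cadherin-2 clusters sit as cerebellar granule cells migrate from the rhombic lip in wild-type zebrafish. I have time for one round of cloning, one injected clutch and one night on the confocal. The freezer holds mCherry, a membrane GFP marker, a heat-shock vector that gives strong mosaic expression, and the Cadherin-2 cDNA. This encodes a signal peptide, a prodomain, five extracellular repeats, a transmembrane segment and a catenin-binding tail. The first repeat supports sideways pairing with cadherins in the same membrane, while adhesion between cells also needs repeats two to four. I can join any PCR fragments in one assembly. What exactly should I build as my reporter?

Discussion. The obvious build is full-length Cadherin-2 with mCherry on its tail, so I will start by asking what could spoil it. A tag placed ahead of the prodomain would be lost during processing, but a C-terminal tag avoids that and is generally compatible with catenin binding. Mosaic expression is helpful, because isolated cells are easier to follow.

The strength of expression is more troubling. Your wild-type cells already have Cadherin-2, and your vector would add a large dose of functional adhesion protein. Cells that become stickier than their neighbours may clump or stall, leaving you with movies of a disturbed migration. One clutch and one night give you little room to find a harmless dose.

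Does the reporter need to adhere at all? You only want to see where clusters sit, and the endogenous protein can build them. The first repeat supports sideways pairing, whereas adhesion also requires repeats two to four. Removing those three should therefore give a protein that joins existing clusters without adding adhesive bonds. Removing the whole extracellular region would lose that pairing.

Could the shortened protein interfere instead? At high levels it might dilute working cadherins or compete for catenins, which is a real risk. So the question I asked about adhesion applies to the tail as well: does the reporter need to bind catenins at all? Its position is supposed to come from sideways pairing with endogenous Cadherin-2, which has its own connection to actin. A large excess of tails on nonadhesive molecules would compete for that connection and could act as a dominant negative, stopping migration. Choosing faint cells would just bring back the dose problem that you have no time to solve.

I would remove the tail too. Surface delivery may be less efficient, and pairing through the first repeat could still dilute native contacts somewhat, but that pairing is indispensable for the readout, whereas catenin competition is avoidable. I expect this version to follow native clusters with much less disturbance, though the domain functions cannot guarantee it.

In one assembly into the heat-shock vector, join three fragments in frame. The first encodes the signal peptide, prodomain and first repeat. The second encodes the fifth repeat, transmembrane segment and the few charged residues that anchor its inner end. The third is mCherry, taking the place of the tail.

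Co-inject the membrane GFP so that you score only puncta on the cell outline. Before interpreting them, check that the brightest cells move at about the speed of neighbours without red signal.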